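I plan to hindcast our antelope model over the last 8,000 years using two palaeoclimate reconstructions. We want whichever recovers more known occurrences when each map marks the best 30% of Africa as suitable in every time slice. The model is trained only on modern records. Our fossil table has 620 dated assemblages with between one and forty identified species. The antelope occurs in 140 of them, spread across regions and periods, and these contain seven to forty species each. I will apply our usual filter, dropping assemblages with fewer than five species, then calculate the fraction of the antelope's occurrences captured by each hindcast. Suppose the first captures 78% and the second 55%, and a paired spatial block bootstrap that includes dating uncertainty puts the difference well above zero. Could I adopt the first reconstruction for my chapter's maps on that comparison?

A richness filter can bias a fossil test if it removes occurrences from species-poor places, such as deserts or sites with poor preservation. Yours cuts at five species, however, and the poorest assemblage containing the antelope has seven. All 140 occurrences survive. Because your score uses only those occurrences, and the 30% threshold is set on the area of Africa, the discarded assemblages enter nowhere in the calculation. You would get identical scores with or without the filter.

Scoring presences alone can reward a map for calling everything suitable, but you have given both reconstructions the same area in every slice. The first captures about 109 occurrences and the second 77, so it gains some 32 by placing that area better. The model was trained only on modern records, which means neither hindcast has been fitted to the fossils that judge it.

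Could those extra captures come from one cluster of sites, or from dates that happen to fall in favourable slices? Neighbouring assemblages are not independent, and a dating error near the end of the African Humid Period could put an animal in a very different climate. But your occurrences span regions and periods, and your bootstrap resamples spatial blocks, includes dating uncertainty and compares both maps on the same draws. A difference that stays well above zero under that treatment is unlikely to be either accident.

Fossils do come from places where bones survive and people dig, so the test says less about unsampled country. It also judges each reconstruction in combination with your antelope model, and cannot establish which has the more accurate climate in general. Neither limit undermines the choice you set out to make, which was to find the one that recovers more known occurrences at equal area.

On that criterion, I would be confident in the ranking, though less so in the exact 23-point margin. Adopt the first reconstruction for your chapter's maps, and give the two capture rates and the bootstrap interval as your reason.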